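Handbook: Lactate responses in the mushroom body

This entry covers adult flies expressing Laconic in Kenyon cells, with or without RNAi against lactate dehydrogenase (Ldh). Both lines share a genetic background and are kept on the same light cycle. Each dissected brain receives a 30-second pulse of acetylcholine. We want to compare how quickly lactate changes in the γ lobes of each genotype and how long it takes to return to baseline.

Image these brains live. Live imaging becomes an unnecessary bottleneck when you only need to compare resting levels in many brains collected at one circadian time. Such differences remain detectable after 30 to 45 minutes in ice-cold 4% paraformaldehyde. Here, however, the measurements are the speed of a response and of its recovery. A fixed brain supplies only one moment and cannot respond to acetylcholine.

1. Alternate genotypes within the same daily time window. This keeps time of day from masquerading as a genotype effect.
2. Dissect one brain in physiological saline, secure it in a perfusion chamber, and let it settle for a standard interval. Handling disturbs metabolism, so all brains need the same recovery.
3. Excite the donor near 458 nm and collect mTFP and Venus emission together. Simultaneous collection reduces ratio errors caused by movement.
4. Record a stable baseline, deliver the pulse, and continue through washout. Take frames often enough to resolve the initial change, using low laser power to limit bleaching.
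5. Correct for background and calculate R = Venus/mTFP in the γ lobes for every frame. Keep other lobes separate, because pooling can dilute a local response.
6. Calculate (R − R0)/R0, where R0 is that brain's mean baseline ratio. Laconic loses FRET when it binds lactate, so a downward deflection means that lactate rose.
7. Finish with 40 mM lactate, which should lower R. Without this response, a flat trace could simply mean an unresponsive preparation.
8. Run additional brains with a saline pulse. These reveal drift and disturbances caused by switching solutions.
9. Compare the initial slope and the time to half recovery between genotypes, using one value of each per brain. Frames from the same brain are not independent replicates.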